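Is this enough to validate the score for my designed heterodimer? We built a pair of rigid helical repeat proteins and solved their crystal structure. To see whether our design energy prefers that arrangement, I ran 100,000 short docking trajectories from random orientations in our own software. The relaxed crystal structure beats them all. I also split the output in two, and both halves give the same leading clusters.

No, because both halves can miss the same deeper funnel. Short trajectories stay near their starting placements, while your crystal pose starts inside its own basin. Generate rivals with low-resolution, rigid-body replica exchange, using three temperatures spanning mostly bound to mostly unbound. Discard the hottest level and badly clashing poses, then refine all the rest exactly as you refine the native. Accept the score provisionally only if replicas repeatedly bind and unbind, independent runs cover the same regions, and the native remains clearly lowest. A clearly deeper alternative means failure.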